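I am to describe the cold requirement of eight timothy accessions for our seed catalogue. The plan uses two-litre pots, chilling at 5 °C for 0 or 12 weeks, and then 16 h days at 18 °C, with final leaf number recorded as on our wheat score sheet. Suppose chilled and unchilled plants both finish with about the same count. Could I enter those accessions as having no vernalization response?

The entry would be about flowering, yet I would have measured something else, on the strength of a relationship established in another crop. A substitute measure only works while it moves with the thing it represents. If other processes can hold it steady, it will read "no change" through a large real change.

In wheat, an earlier switch to flowering leaves fewer leaves on the stem. In timothy, even plants that never flower can have few leaves, possibly because growth stalls or goes into side tillers. My error would therefore run towards missing responses, and I might advertise a cold-requiring accession as needing none.

So I could only write "undetermined". Timothy's leaf number often stays flat when cold brings heading forward by weeks, or is essential for it.

I will record heading dates and the proportion heading for about 100 days, listing plants that never head. I will also sort tillers into vegetative, elongating and generative, dissecting doubtful tips. "Unresponsive" will mean equally quick and complete heading without cold, "facultative" that cold advances or increases it, and "cold-requiring" that only chilled plants head. Each entry will say "at 16 h", since northern types that need cold there can flower without it at 20 h.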